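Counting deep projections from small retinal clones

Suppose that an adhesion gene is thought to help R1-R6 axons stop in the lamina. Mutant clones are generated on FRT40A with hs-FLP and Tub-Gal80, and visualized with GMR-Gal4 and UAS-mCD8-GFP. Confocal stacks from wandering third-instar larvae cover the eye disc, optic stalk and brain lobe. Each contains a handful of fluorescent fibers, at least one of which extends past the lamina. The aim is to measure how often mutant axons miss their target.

Expect one deep bundle even without clones. Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80, so counting all green fibers adds a false overshoot to each hemisphere. Identify it first: it runs from near the mouth hooks through the stalk to the larval optic neuropil and has no cell bodies in the disc. Exclude it, then score only axons traceable to labeled disc cells. Because support for this pattern is limited, verify it in unshocked larvae of the complete genotype.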